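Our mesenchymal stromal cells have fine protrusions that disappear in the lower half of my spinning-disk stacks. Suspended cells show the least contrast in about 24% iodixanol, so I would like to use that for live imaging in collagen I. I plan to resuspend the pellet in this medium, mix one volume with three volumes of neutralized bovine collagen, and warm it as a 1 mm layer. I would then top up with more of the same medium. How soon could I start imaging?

**Best answer:** Resuspend the pellet in ordinary medium, and withhold all iodixanol until the collagen has gelled. Your suspension would bring the mixture to 6%, and half that can stop collagen from assembling into fibrils. Removing iodixanol by dialysis restores the ability to gel, but that is hardly practical with cells already mixed in.

Give the iodixanol-free layer 30–60 minutes at 37°C. Once it looks turbid and stays put on tilting, cover it with your isotonic 24% medium, whose index should be about 1.335 + 0.0016 × 24 = 1.373. Refresh this two or three times because the gel's own water dilutes it. Diffusion through 1 mm takes an estimated hour, so budget a few hours with the changes, and image in the same medium.

This order follows from the inhibition, but soaking itself still needs validating. Compare cell-free untreated, soaked and premixed samples by tilting or rheometry over your imaging period. Appearance will mislead you, since a matched gel also looks clearer. Then verify viability and spreading before measuring protrusions.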